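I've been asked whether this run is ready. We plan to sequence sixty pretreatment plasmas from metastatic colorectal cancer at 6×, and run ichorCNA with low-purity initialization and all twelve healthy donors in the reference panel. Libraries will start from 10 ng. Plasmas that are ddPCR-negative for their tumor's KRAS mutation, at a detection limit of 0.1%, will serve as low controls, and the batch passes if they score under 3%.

What do I actually know about those controls? They are called low because one marker is absent, and they will judge a method that looks at everything. A part can escape detection while the whole is plentiful. And the second method's nominal limit needn't describe what it returns in my hands when there is little to find.

Doubling 0.1% suggests tumor fractions under 0.2%, but ddPCR has examined only KRAS. A negative plasma can carry substantial genome-wide tumor signal, possibly through heterogeneity or assay failure. Separately, ichorCNA sometimes plateaus near 5% even at our depth and settings, while in many datasets it drops below 3% or to zero. Nobody has established why. So I could reject a good batch for either reason, or pass one on zeros that conceal tumor DNA.

The pass rule has to go before we run. I'll ask for extra healthy donors to keep out of the panel, and for patient plasmas shown independently to have low burden, say by deep sequencing of several tumor variants. I need both, since healthy plasma can score around 1% while patients sit several points higher. Their spread will define our floor, and estimates on a plateau will be reported as unquantifiable. The KRAS-negative plasmas become ordinary unknowns. If one scores well above the floor, I'll treat it as plausibly real and compare its copy number profile with the patient's tissue.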